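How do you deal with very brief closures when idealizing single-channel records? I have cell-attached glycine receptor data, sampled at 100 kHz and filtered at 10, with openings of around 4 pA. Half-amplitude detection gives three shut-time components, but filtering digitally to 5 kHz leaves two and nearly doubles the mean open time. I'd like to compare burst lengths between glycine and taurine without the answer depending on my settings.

I'd impose one fixed time resolution on every record and compare bursts defined by a critical shut time. What you're seeing is expected: many glycine receptor closures last only 10 to 20 µs, and each one missed joins two openings. Burst length is much less sensitive, because a missed gap inside a burst doesn't move its ends.

Stay at 10 kHz if baseline noise is below about 0.4 pA rms, which puts your threshold five standard deviations away. Otherwise, filter everything to suit the noisiest patch you keep. The dead time is about 0.18 divided by the cutoff frequency, so 18 µs now and 40 µs after your digital filter, since the two filters combine to about 4.5 kHz. At 10 kHz, impose about 30 to 40 µs on both openings and closures, merging shorter events into the surrounding interval, and fit only durations above that limit.

Fit each patch's shut times by maximum likelihood and place the critical time between the within-burst and between-burst components, so that equal proportions of each are misclassified. It will often be a few milliseconds. Use the same rule for both agonists, even if the values differ. Work at low concentrations giving well-separated activations, and exclude bursts with double openings. At high concentrations you get clusters bounded by desensitization, for which open probability is the better measure.

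Then repeat the analysis at 5 kHz with about 80 µs resolution, and with the critical time halved and doubled. Report how much the glycine-to-taurine ratio moves, using patches as your replicates. If it moves much, check whether you're losing brief isolated openings, which inflates mean burst length, and compare the slowest burst component instead. If the shut components overlap, lower the agonist concentration.

For true open times or rate constants, fit a mechanism with missed-event correction in HJCFIT or QuB. Uncorrected open times can mislead even at identical settings, because the two agonists may hide different fractions of their closures.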